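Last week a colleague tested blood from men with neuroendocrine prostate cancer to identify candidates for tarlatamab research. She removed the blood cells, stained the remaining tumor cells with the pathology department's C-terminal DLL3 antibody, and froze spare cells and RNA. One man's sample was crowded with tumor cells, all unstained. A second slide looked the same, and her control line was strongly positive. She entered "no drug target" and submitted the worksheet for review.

The entry claims more than the slides show. Her antibody detects the cytoplasmic tail of DLL3, and tarlatamab attaches to the extracellular domain. In small cell lung cancer, altered splicing appears able to erase tail staining even though the tumor responds to the drug. The support for this is sparse, and its frequency in prostate cancer is unknown, but her frozen material allows a check.

Neither of her safeguards addresses it. The second slide asks about the same epitope, and the control line only shows that the antibody detects that line's DLL3.

She should first replace the entry with: "DLL3 cytoplasmic epitope not detected. Extracellular domain untested and tarlatamab binding undetermined. Low expression and a splice variant retaining the binding site both remain possible."

Her most useful experiment is then to stain spare pretreatment cells for the extracellular domain, ideally without permeabilization and with an antibody matched to the drug's site. She should validate it with her fixation and establish background with healthy donor blood. The score is positive tumor cells divided by all tumor cells, including DLL3-only cells that lack leukocyte markers. Any cutoff borrowed from lung cancer or another antibody needs revalidation.

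Next, she should amplify and sequence the part of the transcript that encodes the tail, running her positive line in parallel. A total DLL3 count would not show which isoform is present.

Finally, she should read the results together. If the surface stains and the tail is spliced differently, her original result was probably falsely negative. If neither domain stains and transcript is scarce, expression is probably low in these cells, although other tumor sites may differ. Mixed findings remain undetermined. This workup has no clinical validation, and the original stain alone should not remove him from consideration.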